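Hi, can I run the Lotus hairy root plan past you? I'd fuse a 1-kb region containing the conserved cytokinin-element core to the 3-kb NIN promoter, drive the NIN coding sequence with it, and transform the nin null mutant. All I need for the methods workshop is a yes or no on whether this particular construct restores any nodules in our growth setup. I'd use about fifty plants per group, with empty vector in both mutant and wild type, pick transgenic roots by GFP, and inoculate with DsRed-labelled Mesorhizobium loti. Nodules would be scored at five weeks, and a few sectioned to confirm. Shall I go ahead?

Fifty plants per group will not all yield useful roots. If about half produce GFP-positive roots, you would have around 25 independent plants testing the construct, often with several transformation events each. Should one plant in five be rescued, the chance of seeing none is below 1 percent, and at one in ten it is about 7 percent. Very rare rescue could escape you, but rescue frequent enough to demonstrate at a workshop is unlikely to.

What background must a positive exceed? A nin null forms essentially no nodules, so even a few are informative. The empty-vector mutant would expose seed contamination or unexpected leakiness, and GFP selection keeps untransformed roots from diluting the count. Hairy root swellings or uninfected bumps from misplaced NIN expression could fool the eye, but DsRed and sectioning will distinguish them from colonized nodules.

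Is five weeks long enough? Wild-type Lotus usually shows nodules within about two weeks of inoculation, which leaves room for a substantial delay. If nitrate, moisture or a poor inoculum suppresses nodulation, the wild-type empty-vector roots will show it, so a general failure of the setup would not be mistaken for failure of the construct.

The largest uncertainty is whether 4 kb of regulatory sequence can stand in for a locus whose control elements are spread over tens of kilobases. The 1-kb region might lack supporting elements, or the 3-kb promoter might give too little epidermal expression for normal infection. Either is a real risk to rescue, and a negative result could not tell you which was responsible or whether the cytokinin element is sufficient in another context. But you are asking only whether this particular construct works in your hands. A negative answers that too, and building a series of longer promoters would add weeks to explain something you do not need explained.

Go ahead with the plan as written, and score the roots at five weeks.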